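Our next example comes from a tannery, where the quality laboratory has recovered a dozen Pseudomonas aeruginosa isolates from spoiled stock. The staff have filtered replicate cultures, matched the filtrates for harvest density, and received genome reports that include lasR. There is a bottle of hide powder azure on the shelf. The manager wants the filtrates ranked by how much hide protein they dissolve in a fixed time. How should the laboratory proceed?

Most of you would reach for that bottle and measure the blue dye released. Before we agree, think about when that choice causes trouble. It does so when the reading is used to decide whether an isolate has lost its LasR-regulated proteases. A mutant can go on digesting hide while its activity against casein and elastin has collapsed, and a well-behaved reference pair won't warn you. For that decision, you would use milk agar and Elastin-Congo Red together.

Now look at what the manager requested. Bulk digestion of hide is itself the quantity of interest. Any enzyme that dissolves it belongs in the answer, whatever regulates that enzyme, and the genome reports play no part in the ranking.

So go ahead with hide powder. Shake equal volumes of filtrate with equal masses of substrate for the same time, spin down the solids, and read the absorbance at 595 nm. Subtract the sterile medium blank, confirm by dilution that you are in the linear range, and rank the replicate means.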